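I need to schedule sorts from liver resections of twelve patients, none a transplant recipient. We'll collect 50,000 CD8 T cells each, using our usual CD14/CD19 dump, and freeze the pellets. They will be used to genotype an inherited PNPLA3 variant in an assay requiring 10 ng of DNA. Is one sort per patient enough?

Most people would ask about DNA yield, but that many cells supply ample. What catches my eye is exclusion by a marker whose owners may change between tissues, much as the G42 mouse reporter labels different neurons in different brain regions.

Some liver CD8 T cells can carry CD14, and dumping them understates counts and cytokines. Labs disagree about how many, so for those readouts I'd stain CD14 separately and measure the fraction.

To bias this result, though, the discarded cells would have to differ in what I'm measuring. They have the same inherited genotype as those I keep, so even losing half couldn't change the call. I'll book one sort per patient, keep the usual dump, and extract DNA from the pellets as planned.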